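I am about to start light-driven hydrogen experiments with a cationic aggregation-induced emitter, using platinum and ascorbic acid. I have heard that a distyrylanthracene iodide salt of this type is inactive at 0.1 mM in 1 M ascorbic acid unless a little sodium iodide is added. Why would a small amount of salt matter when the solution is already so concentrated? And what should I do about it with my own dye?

The iodide matters because it makes that dye aggregate, and the aggregates are the catalyst. In the donor alone, the dye is dissolved. Ionic strength is not a sufficient guide, because the anion matters too. At 0.3 mM in acetate, the iodide and hexafluorophosphate salts drive photo-oxidation, whereas the chloride, bromide and nitrate salts do very little.

Why it stays dissolved in ascorbic acid is unsettled. Ascorbate may displace its counterion, or 0.1 mM may just be too little dye, as it is also dim and almost inactive in acetate at that concentration.

You can proceed without knowing which. For the distyrylanthracene, add 25 µL of 1 M NaI per mL of final mixture and skip annealing, which lowers hydrogen output about tenfold. Your dye may respond differently, so prepare it in your actual donor solution with that addition, alongside a vial given water. Compare glow under ultraviolet light, scattering and hydrogen. Keep the salt if it improves activity. Otherwise omit it, and if the sample is dim and clear, try hexafluorophosphate, concentrated NaCl or more dye before passing judgement.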